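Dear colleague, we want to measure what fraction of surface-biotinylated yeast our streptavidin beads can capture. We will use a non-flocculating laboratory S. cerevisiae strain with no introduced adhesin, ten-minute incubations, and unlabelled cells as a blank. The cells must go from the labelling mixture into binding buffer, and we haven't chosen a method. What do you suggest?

Most people would worry about nonspecific sticking, but your unlabelled blank measures that.

The transfer also means handling live cells just before testing them, which can change the property under test. Freshly broken intestinal organoids, for example, are harmed by a cytokine dose that they tolerate after recovery. Closer to home, yeast displaying the adhesin Als5p can bind about 1.7 times as well after one spin and gentle resuspension, so their baseline is measured directly in buffered growth medium.

That increase needs an adhesin that responds to force, probably by clustering. Your strain has no Als5p, and its capture depends on chemically attached biotin, which a spin does not switch on.

Use ordinary centrifugation. Pellet at about 3,000 × g for three minutes, wash three times to remove free biotin, and resuspend in binding buffer before adding the beads.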